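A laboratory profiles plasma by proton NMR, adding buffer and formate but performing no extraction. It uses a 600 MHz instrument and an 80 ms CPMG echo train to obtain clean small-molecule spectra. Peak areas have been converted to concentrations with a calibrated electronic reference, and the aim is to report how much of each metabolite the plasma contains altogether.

Transverse relaxation governs both linewidth and survival through an echo train. Fast-exchange protein binding accelerates it, so peaks broaden as their areas shrink, often by up to a third. Integration alone misses that loss, but broadening reveals it.

To isolate the broadening in each spectrum, take the metabolite's half-height width in Hz and subtract its width in a matched protein-free standard. Then subtract the corresponding difference for formate, which stays unbound and tracks shimming. Multiply the measured concentration by approximately 1 + 0.567 × the remainder. This slope is empirical, so other acquisition settings require recalibration.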